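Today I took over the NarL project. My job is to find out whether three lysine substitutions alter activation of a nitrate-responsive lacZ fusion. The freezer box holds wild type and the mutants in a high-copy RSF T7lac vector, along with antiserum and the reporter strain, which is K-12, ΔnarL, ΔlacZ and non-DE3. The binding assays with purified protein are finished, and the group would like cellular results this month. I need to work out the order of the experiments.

I will start by titrating IPTG on the purification plasmids in the reporter strain itself. My instinct says that no T7 polymerase means no adjustable expression, but that inference is unsafe with a high-copy T7lac vector. It can yield more regulator than the chromosome does, and the amount can rise with inducer. Host polymerase may be responsible, though that is unproven. Four new clones would cost me about a week that I may not need to spend.

My series will be 0, 3, 5, 10 and 15 µM, with 100 and 1000 µM covering the high end. At OD600 0.6 I'll take samples for a blot, normalize to total protein, and compare with the narL-positive parent.

Each mutant then gets whichever dose matches it to wild type for the β-galactosidase assay. Where matching fails, I'll compare only proteins of similar abundance. I also need empty vector at those doses, because zero IPTG does not mean zero NarL.

The basis for this shortcut is slim, so my own blot has the final say. Missing or flat bands would send me back to cloning.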